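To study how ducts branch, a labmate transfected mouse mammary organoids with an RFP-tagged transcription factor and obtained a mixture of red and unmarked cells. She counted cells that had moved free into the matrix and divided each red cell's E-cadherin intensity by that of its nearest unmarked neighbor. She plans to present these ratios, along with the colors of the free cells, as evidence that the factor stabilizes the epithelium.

A high ratio can come from a falling denominator. Should the factor cause adjacent cells to lose E-cadherin and move out, her analysis would report stabilization in an organoid that is coming apart.

The essential repair is a parallel culture of RFP-only organoids with comparable size and transfection efficiency. She should score the proportion of all cells that are free and subtract the proportion in that culture, once per transfection. That number belongs at the top of her slide. Below it should go the equivalent differences for red cells and for unmarked cells, each measured against the same class in the RFP-only organoids.

She should also drop the nearest-neighbor normalization. Junctional intensities should be compared across the two cultures at equivalent positions and identical settings, with vimentin and N-cadherin added to catch partial transitions that spare E-cadherin.

Images alone are weak evidence of an effect on neighbors, since unmarked cells may once have expressed the factor. Reaggregating each set of transfectants with traceable, never-transfected cells and following those cells would test it.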